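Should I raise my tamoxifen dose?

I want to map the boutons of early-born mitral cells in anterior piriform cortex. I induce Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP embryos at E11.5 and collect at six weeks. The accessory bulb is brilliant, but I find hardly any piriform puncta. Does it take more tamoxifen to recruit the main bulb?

The detail that matters is TRE-tdTomato-sypGFP, which barely labels main bulb mitral cells even when the driver captures them. You may already be recruiting them, and bright accessory labeling cannot validate detection in another cell type. Leave the dose alone. Test this reporter at E12.5, the mitral tagging peak. If piriform cortex stays blank, your earlier negative says nothing about recruitment. Also repeat E11.5 with ROSA26-TRE-mGFP, changing nothing else. If piriform axons now trace back to labeled mitral cells, your original reporter was probably hiding them.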